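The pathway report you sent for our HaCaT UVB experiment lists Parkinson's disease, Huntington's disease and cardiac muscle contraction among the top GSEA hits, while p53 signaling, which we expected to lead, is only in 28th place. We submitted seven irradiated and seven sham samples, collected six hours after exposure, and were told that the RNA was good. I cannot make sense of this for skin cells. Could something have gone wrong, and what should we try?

Probably nothing went wrong with your samples. Those three KEGG sets share many mitochondrial respiratory chain genes, so they most likely represent one oxidative phosphorylation signal. HaCaT cells also carry mutations in both TP53 alleles, so a muted p53 response is plausible.

- Compare the leading-edge genes. Shared NDUF, COX and UQCR genes would confirm the overlap, making this one finding.
- Ask whether GSEA permuted sample labels. With tight cell-line replicates, a few abundant, changed genes can then make sets falsely significant. If gene scores spread steadily wider with read count, request unweighted preranked GSEA, cross-checked with camera because respiratory genes are correlated.
- Judge p53 by its FDR and enrichment score rather than its rank, and check CDKN1A, GADD45A and ATF3. If all are flat, check the UVB dose delivered.
- Ask for a rerun with the less redundant Hallmark sets.
- If mitochondrially encoded genes dominate, compare mitochondrial read fractions across samples and rerun without those genes, since cell damage or handling can shift them together.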